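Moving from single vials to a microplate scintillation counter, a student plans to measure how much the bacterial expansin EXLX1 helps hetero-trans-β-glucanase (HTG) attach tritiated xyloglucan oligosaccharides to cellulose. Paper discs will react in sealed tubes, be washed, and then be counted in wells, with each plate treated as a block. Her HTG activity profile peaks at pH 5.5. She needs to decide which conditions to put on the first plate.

**1. Which pH should she use?**

She should start at 4.5 and confirm it by comparing expansin with buffer at pH 4.5, 5.5, 6 and 6.8 on each plate. Her profile shows where HTG works fastest, but she needs the pH where expansin makes the most difference. Stimulation is insignificant at 5.5, strongest at 4.5 and moderate at 6–6.8. Changing the counter cannot remove this unexplained dip.

**2. How should she prepare the samples?**

In triplicate, she wets 20 mg of alkali-treated, washed paper with 20 µl of phosphate-buffered saline, with or without 400–800 ng of expansin. She adds 10 µl containing HTG, 1 kBq of oligosaccharide, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA). Because phosphate shifts the pH, she adjusts the succinate beforehand using a scaled-up mock mixture. BSA appears to keep HTG from becoming immobilised on cellulose, so without it any protein might mimic expansin.

She incubates the sealed tubes for 24 hours at 22°C, within HTG's linear range, and stops them with 30% formic acid. Wearing face protection and using resistant vessels, she washes the discs in 6 M NaOH for 12 hours at 20°C, then in 6 M NaOH for one hour at 100°C, then in running water overnight. She then counts them.

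**3. How does she interpret the plate?**

She subtracts inactive-HTG blanks and calculates R = counts with expansin / counts with buffer. She chooses the pH with the largest reproducible R and counts well above background. Real stimulation should increase with dose, survive a large excess of BSA and vanish when soluble xyloglucan replaces cellulose. Expansin without HTG should give only background. Evidence for the pattern is limited to one protein pair in vitro, so she must measure R herself and rescan if either protein changes.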